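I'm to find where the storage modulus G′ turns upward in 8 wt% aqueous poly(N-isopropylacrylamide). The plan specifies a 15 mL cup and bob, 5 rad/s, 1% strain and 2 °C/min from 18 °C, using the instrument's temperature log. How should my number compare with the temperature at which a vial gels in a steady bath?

I'll be reading temperature in one place while the sample warms in another. Anything being heated trails its heater, and that includes the thermometer, so the error depends on which is further behind. A lagging liquid would give me a high number. A sensor warmed through the liquid could give a low one: thirty seconds behind means 1 °C at this rate. The vial would then gel at a higher temperature than my number suggests.

Fast ramps can indeed read low in these fixtures, plausibly for that reason, though labs' results are mixed and I must check ours. I'll run fresh portions at 0.2, 0.5, 1 and 2 °C/min, keeping only the slow range where the onset stops moving. Even that value may sit 1–3 °C below gelation, so I'll label it a pre-gel onset.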